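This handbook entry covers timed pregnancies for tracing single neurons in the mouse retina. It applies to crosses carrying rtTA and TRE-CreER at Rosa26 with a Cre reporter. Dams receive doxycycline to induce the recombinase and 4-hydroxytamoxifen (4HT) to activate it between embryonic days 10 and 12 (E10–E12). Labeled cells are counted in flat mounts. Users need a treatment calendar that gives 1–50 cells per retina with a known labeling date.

1. Start doxycycline at E2–E4, counting from the plug. Starting just before 4HT fails because the idle promoter largely loses inducibility after about E5, probably through silencing. Starting at conception weakens timing control.
2. Continue until a day after 4HT to keep CreER available. Use 1 mg/mL in water as an unoptimized starting point.
3. Titrate one 4HT injection with doxycycline fixed, including doxycycline-only litters to reveal background.
4. If retinas are blank, check the doxycycline start date first, because extra 4HT cannot replace missing CreER.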